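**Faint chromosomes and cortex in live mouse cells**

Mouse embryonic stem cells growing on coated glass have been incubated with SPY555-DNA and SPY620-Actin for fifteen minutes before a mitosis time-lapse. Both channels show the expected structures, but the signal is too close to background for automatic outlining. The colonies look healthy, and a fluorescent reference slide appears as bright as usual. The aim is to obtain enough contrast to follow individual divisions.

Treat this as ordinary understaining. In mouse zygotes, weak signal from these probes is a reason to dissolve the zona pellucida with acid Tyrode's before labeling, which is said to help greatly. Cultured stem cells have no zona, so that remedy has nothing to act on here. Fifteen minutes is a short incubation. Return the dish to the incubator in dye for one to two hours, then look again. If contrast remains poor, titrate the probes, choose the lowest usable exposure, and confirm that the cells still divide normally.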